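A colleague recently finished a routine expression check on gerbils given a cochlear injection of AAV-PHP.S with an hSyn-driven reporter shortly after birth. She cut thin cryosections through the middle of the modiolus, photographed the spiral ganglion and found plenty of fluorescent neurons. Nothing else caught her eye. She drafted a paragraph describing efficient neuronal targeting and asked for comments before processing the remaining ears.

Trusting the promoter and inspecting mid-modiolar sections is customary, but it cannot show that expression is limited to neurons. Each section passes across the inner hair cell row, leaving only a handful of those cells to inspect. Under these conditions hSyn can be active in most of them, even though they lack synapsin.

The remaining ears should be decalcified and cut into vibratome slices about 220 µm thick, perpendicular to the modiolus. From every turn, she should choose a slice in which a stretch of hair cells lies alongside its ganglion. She should stain the reporter, with calretinin to identify hair cells and parvalbumin to identify neurons, then clear the tissue for confocal imaging. Hair cells count as labelled when they are more than two standard deviations brighter than average non-neural background.

The word "efficient" also needs support. Injection can cost half or more of the neurons, so she should compare positive and total densities with untreated animals. Until then, her paragraph should say that neurons were labelled and specificity is untested.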